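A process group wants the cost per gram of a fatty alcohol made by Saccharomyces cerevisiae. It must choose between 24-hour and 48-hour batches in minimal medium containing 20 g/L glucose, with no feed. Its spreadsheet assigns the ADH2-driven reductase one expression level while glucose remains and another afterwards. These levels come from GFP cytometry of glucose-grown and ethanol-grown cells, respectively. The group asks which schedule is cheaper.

Cost per gram is batch cost divided by recovered product, and product depends on enzyme accumulated. Enzyme per unit biomass, E, follows dE/dt = s − (μ + k)E, where s is synthesis rate, μ is growth rate and k is the degradation constant.

Synthesis requires both transcript and translational capacity. The spreadsheet assumes that glucose-exhausted cells match ethanol-grown cells in both. Yet ADH2 expression can fall roughly thirtyfold short, perhaps because it starts after translation has slowed. It follows that E must be measured along the actual batch.

Promoters that rise across the shift are better placed, so cost the one-day schedule with HXT7 and the two-day schedule with SSA1, matching their approximate peaks. Follow same-locus GFP fusions, alongside ADH2 and TEF1, in buffered process medium while tracking glucose and ethanol. Correct mean fluorescence for scatter with N = FL / sqrt(FSC × SSC), then calculate 100 × (N / Nref − 1) against parallel GFP-free cells.

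Fluorescence does not establish yield, and SSA1 rests on sparse reporter evidence. Put the reductase behind the best two promoters, check early leakage and growth, and calculate costs from titres at both harvests.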